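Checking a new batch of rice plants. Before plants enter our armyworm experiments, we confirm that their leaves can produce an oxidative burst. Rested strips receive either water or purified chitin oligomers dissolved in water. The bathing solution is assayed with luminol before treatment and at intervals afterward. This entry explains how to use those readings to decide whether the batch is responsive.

Crude caterpillar secretions can suppress luminol light and need dialysis for leaf assays. These strips receive only purified chitin, so follow the ordinary procedure.

1. Convert the readings with an H2O2 standard curve, because light units depend on the instrument.
2. Subtract each starting value, because resting levels vary.
3. Compare with water controls at matching times, because handling alone can generate peroxide.
4. Accept the batch if replicate plants consistently rise above their controls, because that shows an elicited burst.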